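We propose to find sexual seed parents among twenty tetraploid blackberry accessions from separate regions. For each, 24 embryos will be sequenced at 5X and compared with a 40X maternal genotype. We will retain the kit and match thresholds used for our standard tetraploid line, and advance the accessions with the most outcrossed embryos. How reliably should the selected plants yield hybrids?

Review: A single line defines what counts as a clone, and anything outside that definition is assigned elsewhere unexamined. Criteria like this fail consistently on unusual members of a class. Water laboratories meet the problem when true Legionella isolates, for reasons unknown, grow without a supposedly essential nutrient and are ruled out.

Here the overlooked class would be clones of a mother with high background mismatch. Her outcrossing rate would be inflated, so the ranking would actually favour her, and breeders could waste seasons crossing a plant that mostly copies itself.

I cannot say that blackberry does this. However, some apple genotypes show enough unexplained disagreement with their own DNA to pass for outcrossed, while relatives matched in ploidy, depth and kit do not. Add one to three 5X replicates of each mother, processed with her embryos. Keep the common thresholds where her replicates agree with the rest. Otherwise recalibrate on her replicates, and check embryo-to-endosperm ratios by flow cytometry before advancing her.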